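Seeing dairy lactoferrin powder inhibit yeast strongly, one might conclude that this milk protein is a powerful antifungal. The pure, intact protein can be much weaker, however, and fragments in the powder probably supply much of the potency.

Likewise, when injected control DNA slows a mouse tumour, its sequence seems responsible. But further purification largely abolishes the effect without changing the sequence, which points to a probable contaminant. Both readings confuse a substance with the preparation that contains it.

**Exercise**

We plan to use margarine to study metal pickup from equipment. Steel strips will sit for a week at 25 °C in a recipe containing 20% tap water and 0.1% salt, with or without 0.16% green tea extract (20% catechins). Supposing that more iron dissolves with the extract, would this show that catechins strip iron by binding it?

**Solution**

The inference assigns a mixture's effect to its best-known component, although every companion substance was added at the same moment. Catechins occupy the position of intact lactoferrin or DNA, and the remaining powder that of the fragments or contaminant. Should that remainder be acidic, it could dissolve iron unaided, and we would exaggerate the role of binding.

Analogy cannot establish acidity, but at least one commercial tea extract lowers the water phase from pH 7.8 to around 4.3, far beneath the 6 to 7 expected from catechins. Acid added for shelf life is a possible explanation.

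The conclusion therefore needs more support. Measure the whole extract at its aqueous concentration, 8 g/L, in the same tap water, and check the water separated from both margarines. Expose further strips to an extract-free recipe brought to the extract's pH, and consider binding only for pickup beyond that control.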